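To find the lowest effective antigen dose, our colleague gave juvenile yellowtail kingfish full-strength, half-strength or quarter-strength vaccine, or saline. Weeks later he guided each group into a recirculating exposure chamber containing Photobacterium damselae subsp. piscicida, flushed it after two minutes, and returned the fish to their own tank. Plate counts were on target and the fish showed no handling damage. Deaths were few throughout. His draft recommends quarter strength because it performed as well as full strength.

The recommendation is unsupported, because saline fish survived too. Plate counts confirm exposure, but this organism seems to cross undamaged kingfish skin poorly. In a chamber as in a bucket, brief contact causes sparse, uneven losses even at 10⁷ CFU/mL. Enriching the suspension is unlikely to fix that.

The repeat needs a consistent entry site. Once wounding is approved, someone blinded to treatment should anesthetize each fish, make a single 1–2 mm scalpel cut on the tail, and start the two-minute exposure promptly. Mortality should then climb with concentration.

The basis for this is narrow and does not include vaccine testing. About three weeks ahead, he should therefore run cut and uncut unvaccinated fish through his chamber at tenfold steps from 10⁴ to 10⁷ CFU/mL, adopting the level that kills 60–80% of cut fish.

He should also mark the groups and represent them equally in every tank, since infection rarely passes to uninjured fish. Cut fish exposed to sterile seawater, held in both shared and separate water, will distinguish transmission from handling losses. His report should acknowledge that cutting can hide protection at the skin.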